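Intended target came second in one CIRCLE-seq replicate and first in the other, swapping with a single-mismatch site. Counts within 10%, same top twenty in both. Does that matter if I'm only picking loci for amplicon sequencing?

No, it doesn't matter. A 10% difference is within ordinary sampling and PCR variation, and getting the same top twenty twice is good agreement. A single-mismatch site can cut as well as the intended target in vitro, where Cas9 is in excess and the DNA is naked. There's no need for another replicate.

Take all twenty forward, including the intended target, and give that single-mismatch site priority because it is the likeliest to be edited in cells. If you have room, add lower-ranked sites in coding exons or genes of concern, since CIRCLE-seq counts only loosely predict cellular editing.

Aim for amplicons of about 200 to 250 bp for paired 150 bp reads, with the cut near the middle. Use around 100 ng of genomic DNA per PCR, roughly 30,000 haploid copies for human or mouse, and get 10,000 to 50,000 reads per site. Run untreated cells from the same source alongside, ideally with three independent edits, and compare indels around the cut with CRISPResso2 or similar. That usually gets you down to about 0.1%, depending on background. Individual PCRs are fine for a few samples, while a multiplex panel such as rhAmpSeq saves work if you have many.

Before ordering primers, check whether the single-mismatch site lies in a paralog or pseudogene of your target. If the flanks are similar too, place the primers on distinguishing bases, because a deletion can erase the one mismatch and leave you unable to tell which locus a read came from.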